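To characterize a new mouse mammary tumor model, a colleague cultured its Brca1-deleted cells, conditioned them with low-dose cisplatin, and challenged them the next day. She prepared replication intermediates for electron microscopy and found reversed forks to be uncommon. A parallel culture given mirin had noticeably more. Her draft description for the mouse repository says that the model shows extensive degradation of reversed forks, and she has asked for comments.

The description goes beyond the evidence. Conditioning can increase PRIMPOL repriming, in which synthesis resumes past a lesion and leaves a gap, so fewer forks reverse. MRE11 acts on this pathway as well. Mirin reduces detectable gaps and may shift such forks into reversal, which means her result could arise whether reversed forks were destroyed or scarcely formed. The first two steps below do most to separate these explanations.

1. Measure degradation independently. Under matching treatments, give IdU for 20 minutes, followed by CldU with cisplatin for 60 minutes, and measure IdU length in fibers carrying both colors. Unconditioned, challenged cells are the positive control. Expect them to lose roughly a third of their tract length unless mirin is present.

2. Count reversed forks where they are protected. Prepare deleted and Brca1-restored cells, each challenged with or without conditioning, all without mirin. A decline in the restored cells indicates less formation. Proficient cells adapt less strongly, so plan enough replicates to resolve a relative drop of about a third.

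3. Record internal single-stranded gaps on daughter arms in every sample, leaving out junction gaps. Repriming can about double the share of gapped forks. Confirm gaps through fiber shortening by S1 nuclease, and see whether her mirin sample has fewer.

4. Manipulate PRIMPOL. If repriming is responsible, depletion should bring degradation back in conditioned mutant cells, while overexpression in restored cells should add gaps and lower reversal.

She can keep her description if conditioned cells have shortened tracts that mirin rescues along with reversal. Intact tracts, more gaps and less reversal in restored cells would support suppressed formation instead, while excluding only extensive degradation.

This reasoning rests on few cell lines, and redirection is unproven. Mirin might simply keep gaps too small to see, so her conclusion should rest on these checks in her own model.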